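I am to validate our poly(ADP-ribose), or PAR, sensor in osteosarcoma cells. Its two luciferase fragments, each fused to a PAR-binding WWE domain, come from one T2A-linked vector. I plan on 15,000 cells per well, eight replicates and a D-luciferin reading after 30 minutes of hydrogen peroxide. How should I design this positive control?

Unbalanced fragment expression is the obvious worry, but the shared vector keeps the levels similar.

What bothers me more is that my detector sits inside the cells being stressed. Whenever a perturbation has its own route to a reporter, the output can shift regardless of the thing measured. In bacteria lacking efflux pumps, for instance, envelope stress can turn up a gene used to report iron starvation, suggesting a shortage that other genes don't support.

Peroxide could likewise reach my luciferase, although here the known error is downward, possibly through oxidation. Light increases from about 12.5 to 50 µM and is suppressed above that. Borrowing several hundred micromolar from an immunoblot protocol could have me recloning a working sensor.

I'll use 25 and 50 µM, treat a matched nonbinding R163A mutant identically, and divide each line by its own vehicle mean. A rise confined to the sensor means PAR. If both fall, I'll call it interference and lower the dose.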